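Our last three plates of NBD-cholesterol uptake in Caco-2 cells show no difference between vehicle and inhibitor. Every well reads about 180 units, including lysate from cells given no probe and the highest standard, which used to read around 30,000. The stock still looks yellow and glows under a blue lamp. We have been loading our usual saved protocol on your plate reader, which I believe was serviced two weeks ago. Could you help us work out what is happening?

My best bet is that the reader is no longer measuring with the settings your protocol expects. When the top standard reads the same as probe-free lysate, the cells and inhibitor cannot be the explanation, and your glowing stock makes dead probe unlikely.

The quickest test is to put freshly diluted top standard, solvent alone and about 1 µM fluorescein in slightly alkaline buffer into a black plate. Read it with the saved protocol, then with a new one using top reading, excitation near 470 nm, emission near 535 nm and automatic gain on the standard. These are the possibilities, likeliest first:

1. The filters or settings changed during the service. If only the new protocol works, compare it with an old results file, checking wavelengths, gain, read height, plate type and top versus bottom optics. Save the corrected version under a new name. On a filter instrument, also check the physical filters and dichroic, since a swapped position would defeat both protocols.

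2. The lamp, shutter or detector is not working. If even fluorescein stays near 180 with the correct optics, take the same plate to another reader. A good signal there means the engineer should come back, so send them both sets of readings and the service date.

3. Something changed in your dilutions. If fluorescein and the fresh standard both read well with the saved protocol, remake the working solution and check the solvent, because NBD fluoresces weakly in water. This is least likely, as a poor preparation would usually still give something above blank.

Keep any remaining plates and lysates sealed, dark and frozen, since you may be able to reread them with standards stored alongside. The existing readings say nothing about whether the inhibitor works. Hold off on new cells until the curve is back, or use the other reader meanwhile, and read one standard and a blank before each future experiment.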